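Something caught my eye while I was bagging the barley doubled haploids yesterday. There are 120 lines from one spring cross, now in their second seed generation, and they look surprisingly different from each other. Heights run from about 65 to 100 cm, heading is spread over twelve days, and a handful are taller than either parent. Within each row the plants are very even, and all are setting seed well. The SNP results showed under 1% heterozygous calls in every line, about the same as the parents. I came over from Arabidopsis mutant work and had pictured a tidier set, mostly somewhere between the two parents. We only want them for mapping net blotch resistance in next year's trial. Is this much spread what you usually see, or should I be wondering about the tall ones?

That much spread is normal, and I wouldn't worry about the tall ones. Each parent carries some alleles for greater height, so lines that inherit them from both can outgrow either. This is transgressive segregation, and it applies to heading too. It stands out in doubled haploids because every locus is fixed, with no heterozygotes to fill in the middle.

Even rows, good seed set and heterozygous calls at the parental level are just what a sound population should show. Keep all 120, since dropping the extremes would cost mapping power.

In next year's trial, include both parents and record height and heading date for each plot. Both can influence net blotch scores, so you'll want to check whether any resistance QTL simply coincides with one for tallness or lateness.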